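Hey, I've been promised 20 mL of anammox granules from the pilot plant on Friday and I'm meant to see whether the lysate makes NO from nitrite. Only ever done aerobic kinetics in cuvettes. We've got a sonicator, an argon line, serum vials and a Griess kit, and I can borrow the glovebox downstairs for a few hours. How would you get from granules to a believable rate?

I'd follow nitrite loss by Griess in sealed, anoxic vials, then confirm NO separately, because Griess can't identify the product.

- On Thursday, sparge buffers with argon for 30 minutes and leave them in the glovebox with vials and butyl stoppers.
- On Friday, wash 5 mL of granules and suspend in 10 mL of 20 mM phosphate, pH 7. Homogenise, then sonicate on ice under argon for about five minutes in short pulses. Spin sealed at 10,000 g for 15 minutes, keep the red supernatant and measure protein.
- In the box, prepare triplicate 0.5 mL reactions in 20 mL vials with 50 mM MES at pH 6.2, 1 mM ascorbate and 0.1 mM phenazine ethosulfate (order this now). Try both 0.04 and 0.2 mg/mL protein, since concentrated lysate can exhaust the nitrite in minutes. Include boiled, no-lysate and no-donor controls.
- Start with 500 µM nitrite, leave standing in the dark at 30 °C, and sample 30 µL with an argon-flushed syringe at 0, 30, 60, 120 and 240 minutes. The shallow liquid and large headspace let inhibitory NO escape. Shaking can lower activity, so only shake if it helps your lysate in a side-by-side test.

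Ascorbate interferes with Griess, so dilute samples tenfold, assay immediately, and rehearse beforehand with standards in reaction mix. Believe the initial slope if it clearly exceeds the controls and doubles with twice the lysate.

For NO, borrow a microsensor or arrange same-day headspace GC-MS with 15N-nitrite. Keep the spare granules cold and anoxic for a second attempt.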